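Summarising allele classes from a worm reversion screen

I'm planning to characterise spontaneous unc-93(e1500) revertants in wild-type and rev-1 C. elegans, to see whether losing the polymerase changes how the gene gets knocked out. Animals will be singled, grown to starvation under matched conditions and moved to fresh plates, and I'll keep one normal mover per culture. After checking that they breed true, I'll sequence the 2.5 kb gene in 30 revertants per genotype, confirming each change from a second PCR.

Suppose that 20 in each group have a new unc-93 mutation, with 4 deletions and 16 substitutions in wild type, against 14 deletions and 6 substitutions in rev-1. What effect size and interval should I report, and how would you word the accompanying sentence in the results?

The comparison depends on independent events being recovered in the same way in both strains. At a rough reversion frequency of one per 100,000 to a million animals, a plate of tens of thousands will seldom contain two events. Keeping one mover per culture also prevents siblings from being counted twice.

Selection does favour deletions, since nearly all coding deletions disable the gene, whereas perhaps a tenth of substitutions do. However, the same filter acts on both genotypes, so it cannot by itself produce a ninefold difference in odds. It would distort genome-wide proportions, but the question concerns how this gene is knocked out.

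The ten unassigned revertants per group are probably extragenic suppressors, such as sup-9 or sup-10. Deletions removing a primer site would show up as failed PCRs and should be followed up. Erasing the difference would require all ten wild-type cases to be hidden deletions and none of the rev-1 cases, which is implausible.

Report the difference in deletion share, 50 percentage points, with a Newcombe 95% interval of about 19 to 70. A suitable sentence is: "Among independent spontaneous revertants carrying a new unc-93 mutation, deletions accounted for 14 of 20 alleles (70%) in rev-1 and 4 of 20 (20%) in wild type (difference 50 percentage points, 95% CI 19 to 70; two-sided Fisher's exact P = 0.004), indicating that loss of REV-1 shifts inactivating mutations at this locus towards deletions."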